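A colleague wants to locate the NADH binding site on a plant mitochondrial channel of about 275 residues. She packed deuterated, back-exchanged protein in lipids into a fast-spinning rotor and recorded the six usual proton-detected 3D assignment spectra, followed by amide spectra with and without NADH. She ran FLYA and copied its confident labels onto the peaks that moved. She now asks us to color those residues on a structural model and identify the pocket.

Those labels come from grouping carbon shifts by amide peak and matching them between neighbors. At this length, overlap can leave three quarters of the residues unassigned, so her map could miss the pocket. Before mapping, she should add 4D (H)COCANH and (H)(CO)CACONH if sensitivity permits, or else the nitrogen-linking 3Ds (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Either pair may roughly double coverage, while further spectra probably add little. Evidence for that gain is limited, so she should run FLYA with and without the pair, then confirm the stretches in the spectra.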